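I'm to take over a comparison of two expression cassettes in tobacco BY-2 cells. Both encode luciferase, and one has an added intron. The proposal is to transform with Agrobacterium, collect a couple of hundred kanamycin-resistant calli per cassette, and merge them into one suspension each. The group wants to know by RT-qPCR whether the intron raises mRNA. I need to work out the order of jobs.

Merging everything is the normal shortcut, but it won't tell me how many calli express. With random integration in Chlamydomonas, pools made up mainly of non-expressers can show similar mRNA despite very different luciferase activity. Whether tobacco pools do this isn't established, so I'll keep the calli separate until I've looked.

First I'll assay 96 random calli per cassette against untransformed cells. Even in the alga, the expressing share swings widely from lab to lab, so I need my own count. If both sets are mainly positive, I can try the merged suspensions, measuring activity alongside mRNA and saving a piece of each callus.

If either set is mainly negative, or the suspensions differ in light but not transcript, my first move will be to use the strongest expressers. I'll rank equal numbers of calli by background-corrected activity per unit protein, expand five per cassette, reassay them and combine equal amounts. Then I'll run DNase-treated RNA with untransformed and no-reverse-transcriptase controls. Cq for luciferase minus Cq for a tobacco reference gives ΔCq, intron minus plain gives ΔΔCq, and the ratio is 2^(−ΔΔCq).

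I'll write that up as a result for the best calli, and record separately how many expressed.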